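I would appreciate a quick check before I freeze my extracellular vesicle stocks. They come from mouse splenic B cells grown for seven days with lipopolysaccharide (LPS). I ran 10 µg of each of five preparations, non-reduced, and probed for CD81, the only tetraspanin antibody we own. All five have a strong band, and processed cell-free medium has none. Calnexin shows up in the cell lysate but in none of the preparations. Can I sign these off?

A hasty verdict that B-cell vesicles always need a CD9 blot would cost you material for no gain. Marker choice becomes a problem when the cells receive IL-4 alone, because their vesicles then show CD9 reliably but may give no CD81 or CD63 band. Your cells received LPS, which gives strong vesicle CD81, so your antibody suits the culture. The blank medium lane argues against a contribution from the medium, and the calnexin result shows no detectable debris. Accept all five on the CD81 blot, record the stimulus and freeze your aliquots.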